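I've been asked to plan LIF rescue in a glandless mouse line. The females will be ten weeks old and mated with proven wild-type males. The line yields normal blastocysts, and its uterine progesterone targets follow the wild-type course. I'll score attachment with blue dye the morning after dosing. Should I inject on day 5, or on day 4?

Poor embryos would be the first worry, but this line's blastocysts are normal. What makes me pause is applying a healthy animal's schedule to a mutant, since a slow developer tested early can look incapable. Mice with both deficient glands and blunted progesterone signaling can finish priming a day late, so LIF fails on day 4 and succeeds on day 5.

That requires a lag in priming, however, and my progesterone targets run on time. These mice lack the source of LIF, but their uterus should be ready for it as usual.

I'll choose day 4, replacing the natural pulse when it would have occurred. I'll run the ordinary vehicle-treated group, give blue dye on day 5, and confirm attachment by COX2 staining.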